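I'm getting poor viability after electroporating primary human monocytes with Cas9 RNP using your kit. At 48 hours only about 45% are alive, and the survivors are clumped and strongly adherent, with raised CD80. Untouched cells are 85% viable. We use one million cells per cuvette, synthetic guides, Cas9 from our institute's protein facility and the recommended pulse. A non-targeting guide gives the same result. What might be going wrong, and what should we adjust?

My best bet is endotoxin in the facility's Cas9, which would explain activation regardless of guide. The pulse may account for much of the death. Run a LAL assay with a spike recovery control, aiming below 0.01 EU/mL in the final culture. If it's high, buy low-endotoxin Cas9 or request repurification.

Using one donor, compare untouched cells, pulse alone, Cas9 without pulsing, and electroporated facility and commercial RNPs. Measure overnight TNF, then viability and CD80 at 48 hours. Activation without pulsing implicates the prep.

If pulsing alone kills, minimise time in electroporation buffer, add warm medium immediately and try a gentler programme. If both RNPs are worse than pulse alone, halve the dose. Low-attachment plates improve recovery, as does 50 ng/mL M-CSF if differentiation is acceptable.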